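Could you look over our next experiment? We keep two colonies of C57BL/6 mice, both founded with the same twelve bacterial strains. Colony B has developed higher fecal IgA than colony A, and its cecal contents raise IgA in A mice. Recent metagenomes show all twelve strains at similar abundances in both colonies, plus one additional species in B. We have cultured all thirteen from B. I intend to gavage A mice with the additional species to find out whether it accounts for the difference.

The telling detail is that colony A already carries every organism that lives alongside your candidate in colony B. Adding the candidate recreates the membership of the affected community, which makes A the right recipient.

Unaffected mice become a risky choice when their microbiota differs broadly from the donor's, as often happens between vendors. A whole transplant can then succeed because it supplies supporting species, while an isolate fails for want of them. The remedy there is to return isolates to affected mice whose trait an antibiotic has removed, alongside untreated and antibiotic-only controls. Your metagenomes show that no supporting species is missing, so proceed as you intended.

1. Randomize several cages of A mice to each of three inocula: saline, the washed candidate and B cecal contents.
2. Include age-matched B mice to show the full trait.
3. Confirm engraftment by fecal qPCR.
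4. Measure IgA before dosing and over the period that your transplants needed.

A rise toward B levels, absent in the saline group, shows that the candidate drives the trait in this community.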